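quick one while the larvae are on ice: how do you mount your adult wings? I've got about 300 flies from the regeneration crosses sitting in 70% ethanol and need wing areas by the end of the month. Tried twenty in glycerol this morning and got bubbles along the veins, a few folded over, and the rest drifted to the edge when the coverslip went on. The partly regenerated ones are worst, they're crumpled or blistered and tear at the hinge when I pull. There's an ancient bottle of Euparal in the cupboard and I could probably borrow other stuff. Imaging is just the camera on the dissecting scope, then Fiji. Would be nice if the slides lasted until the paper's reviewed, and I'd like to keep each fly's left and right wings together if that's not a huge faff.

I'd use the Euparal, which lasts for years. Test it on spare flies, thinning with Euparal essence if needed, or borrow Canada balsam in methyl salicylate.

Move flies into 100% ethanol or isopropanol and dissect submerged, cutting the hinge with spring scissors. For crumpled wings, leave a scrap of thorax as a handle.

Lay five or six left and right pairs in a thin smear over a numbered paper grid. Let it go tacky for a few minutes to stop drifting, add a little more and lower the coverslip slowly. Weight it with a steel nut and dry flat at 50 to 60 °C for a day or two. Small bubbles usually clear.

Photograph at one zoom with a stage micrometer, and score crumpled wings separately, since their areas will read low.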